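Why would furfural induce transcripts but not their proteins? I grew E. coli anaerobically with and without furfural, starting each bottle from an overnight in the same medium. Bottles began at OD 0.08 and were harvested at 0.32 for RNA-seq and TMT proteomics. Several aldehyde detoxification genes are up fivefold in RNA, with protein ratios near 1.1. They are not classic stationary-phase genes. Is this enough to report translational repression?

Not yet, because your controls may have inherited those enzymes. Bacterial mRNA lasts minutes, but most proteins persist until growth dilutes them. Overnight, treated cells can remove furfural and relax, while untreated fermenting cells accumulate acetaldehyde and may induce the same genes more strongly. Matched media cannot prevent this reversal, and it can involve genes outside the general stress response.

1. Divide starting density by harvest density. You get f = 0.25, so a quarter of the biomass came from the overnight.

2. Predict the ratio for a stable protein as [fT + (1 − f)r]/[fC + (1 − f)]. The mRNA ratio r is assumed constant. T and C are protein levels in the treated and control inocula, relative to steadily growing controls. If T were 2 and C were 13, your fivefold induction would yield about 1.06 without any repression.

3. Measure the enzymes in each overnight separately. This matters most, since assuming equal starting levels would miss the reversal. Stationary-phase expression data from each medium are a weaker substitute. RpoS or TnaA can support carryover, but their absence cannot exclude it.

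4. Inspect abundances. Masking predicts plenty of protein in both conditions despite little control mRNA. TMT also compresses ratios, so standardize RNA and protein log ratios separately before comparing them.

5. Harvest after more dilution, ideally from precultures kept exponential. Bringing the control's inherited excess below 10% takes log2[(C − 1)/0.1] doublings, about seven for C = 13. Carryover predicts that protein ratios will move toward RNA ratios.

The evidence for this mechanism is circumstantial, and the affected genes depend on conditions, so do those checks. For now, report transcript induction without a detectable protein difference after two doublings, with carryover as a plausible cause. Favor post-transcriptional regulation if the gap survives extensive dilution, the proteins are short-lived, or measured inoculum levels cannot explain it.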